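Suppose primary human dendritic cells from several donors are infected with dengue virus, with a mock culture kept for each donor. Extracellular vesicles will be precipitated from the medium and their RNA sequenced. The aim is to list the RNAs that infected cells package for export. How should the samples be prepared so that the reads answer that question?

Reads reflect everything precipitated, which can include virus. Removing infectivity need not remove RNA, so cleanup requires digestion. For one West Nile strain in A549 medium, heat alone leaves viral RNA, whereas adding 1 U/mL RNase A before 30 minutes at 56°C makes it undetectable by endpoint RT-PCR. Dengue needs testing, as do host RNA losses.

Give both halves of a harvest RNase, heating one and keeping the other, still infectious, at 37°C. Precipitate, add spike-in RNA at lysis, and run RT-qPCR. Adopt the treatment if only heating clears viral RNA and host RNAs stay similar. Otherwise, try gradient separation.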